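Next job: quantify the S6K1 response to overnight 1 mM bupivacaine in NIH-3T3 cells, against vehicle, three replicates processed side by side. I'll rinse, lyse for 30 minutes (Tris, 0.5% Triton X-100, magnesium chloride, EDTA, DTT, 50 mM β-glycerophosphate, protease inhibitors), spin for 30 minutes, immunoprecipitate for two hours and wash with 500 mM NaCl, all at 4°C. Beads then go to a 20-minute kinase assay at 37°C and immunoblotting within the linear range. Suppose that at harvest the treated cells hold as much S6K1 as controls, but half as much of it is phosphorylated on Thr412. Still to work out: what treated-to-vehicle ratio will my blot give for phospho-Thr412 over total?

The ratio at harvest is 0.5, so the question is whether processing alters phosphorylation differently in the two samples. Antibody affinities and immunoprecipitation recovery are common factors that cancel when phospho-signal is divided by total and then by the vehicle value.

The main concern is dephosphorylation during roughly three hours in lysate. The buffer has no fluoride, microcystin or okadaic acid, and β-glycerophosphate is an incomplete inhibitor, so some loss is possible. However, 50 mM is a substantial concentration, the lysate is dilute and cold, and S6K1 is too scarce to saturate the phosphatases. Each sample should therefore lose about the same fraction. If both lost 30%, for example, the result would be 0.35 divided by 0.70, still 0.5.

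That cancellation would fail if bupivacaine left phosphatase activity higher after extraction, either in the lysate or on the beads at 37°C. To move the ratio to 0.4, treated samples would have to retain a fifth less of their phosphate than controls do. This requires both considerable loss and a lasting difference in activity. Rinsing and lysis greatly dilute the drug, the salt wash removes most loosely associated phosphatase, and nothing given suggests such a difference.

The kinase assay could instead narrow the gap if ATP allowed Thr412 to be rephosphorylated, since the treated sample has more vacant sites. But this site, Thr389 in p70 numbering, is phosphorylated mainly by mTORC1. Triton disrupts that complex, and 500 mM NaCl washes should leave little upstream kinase on the beads. Autophosphorylation at this site is unlikely to contribute appreciably in 20 minutes.

The blot should give a treated-to-vehicle ratio of about 0.5 for phospho-Thr412 over total S6K1. Absolute phospho-signals may be somewhat lower than at harvest, but the twofold difference should survive the procedure.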